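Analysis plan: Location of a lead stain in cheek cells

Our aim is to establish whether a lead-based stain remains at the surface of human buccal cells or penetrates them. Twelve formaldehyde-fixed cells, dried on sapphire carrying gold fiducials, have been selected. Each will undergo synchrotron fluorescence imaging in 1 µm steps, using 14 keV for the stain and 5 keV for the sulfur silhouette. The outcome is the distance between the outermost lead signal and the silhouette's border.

Imaging the silhouette first and aligning on fiducials would risk a false finding of penetration. Fixed, dried cells may shrink at 5 keV, drawing surface stain inside the recorded border, and fiducials cannot correct a change of shape.

We will therefore acquire all twelve 14 keV images first, leaving short-dwell 5 keV imaging until the end. Because other groups' findings conflict, we will test for shrinkage by photographing each cell before and after exposure. Where it exceeds about a beam width, the initial photograph will define the border.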